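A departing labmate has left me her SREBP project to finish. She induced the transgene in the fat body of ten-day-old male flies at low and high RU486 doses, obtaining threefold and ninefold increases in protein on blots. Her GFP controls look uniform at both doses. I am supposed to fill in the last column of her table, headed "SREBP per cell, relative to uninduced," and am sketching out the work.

Copying her ratios across would assume that all cells share the increase. Yet the higher dose might recruit more cells, raise the level within the same few, or lift them all. A blot averages away those differences, and GFP only tells me that the driver works. I have no good basis for guessing how SREBP behaves.

So I'll stain SREBP at both doses and without drug, keeping her ages and timing. I'll pick cells from the DAPI channel, since picking by SREBP would lose the negatives, and measure unsaturated, background-corrected signal.

Wherever the population rises as one, her ratio can go in. Elsewhere I'll threshold against the no-drug flies, get each animal's responding fraction f, and convert the blot ratio B using R = 1 + (B − 1)/f. Hypothetical fractions of 0.1 and 0.4 would put responders at 21-fold under both doses, which would change the table's whole meaning.

That calculation needs similar cell sizes and baselines, with nonresponders truly unchanged. I'll vary the threshold, bootstrap the biological replicates, and give f its own column.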